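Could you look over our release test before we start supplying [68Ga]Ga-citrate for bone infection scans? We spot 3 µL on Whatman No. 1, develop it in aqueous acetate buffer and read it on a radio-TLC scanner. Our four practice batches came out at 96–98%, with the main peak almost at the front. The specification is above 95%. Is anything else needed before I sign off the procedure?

Replace the paper with iTLC-SG, and test it with plain generator eluate before signing. In your present system, unlabelled gallium can form a second peak near Rf 0.95, underneath the product, besides the visible one near 0.2. If half travelled that way, a 92% pure batch would read 96%. The real fraction is unknown, so your figures cannot be corrected afterwards.

1. Dissolve 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Develop eluate and product on separate iTLC-SG strips over 8–10 cm. Expect Rf values near 0.1 and 0.9, respectively, and proceed only if eluate leaves the product region empty. Run eluate on your paper too, as not every laboratory sees the splitting.
3. For fresh batches, correct for background and decay, then report the percentage of total counts lying beyond the baseline boundary near Rf 0.5.
4. Run another iTLC-SG strip in acid-citrate-dextrose solution A. The percentage remaining at the origin is colloid. Do not deduct it again from your purity.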